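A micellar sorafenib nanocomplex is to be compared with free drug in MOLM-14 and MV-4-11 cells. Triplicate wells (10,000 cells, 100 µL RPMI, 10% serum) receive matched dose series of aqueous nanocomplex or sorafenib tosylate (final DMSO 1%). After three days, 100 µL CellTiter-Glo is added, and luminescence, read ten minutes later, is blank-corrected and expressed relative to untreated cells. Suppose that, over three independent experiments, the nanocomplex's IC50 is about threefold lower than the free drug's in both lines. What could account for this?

CellTiter-Glo reports ATP, and hence roughly the number of viable cells. Both lines depend on FLT3-ITD, which sorafenib inhibits, but serum proteins bind most of the drug and limit how much reaches that target. Micelles can shield it from serum and carry it into cells.

Three days in 1% DMSO may reduce growth, and normalizing to untreated cells would credit that loss to sorafenib. However, only the free drug comes with DMSO, so this would lower its IC50 and narrow the gap. It cannot explain the nanocomplex's advantage.

The threefold gain therefore most plausibly reflects better intracellular delivery, perhaps with some antileukaemic activity from the carrier. Measuring cellular sorafenib and testing empty carrier would distinguish these contributions.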